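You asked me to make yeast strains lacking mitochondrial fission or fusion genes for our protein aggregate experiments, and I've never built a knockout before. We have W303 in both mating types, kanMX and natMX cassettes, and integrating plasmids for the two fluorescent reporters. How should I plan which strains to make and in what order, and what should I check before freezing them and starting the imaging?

Make a reporter parent, dnm1Δ (no fission), fzo1Δ (no fusion) and the double. For matrix aggregates, the tubular double is your main test, though it cannot separate fission from fusion. Treat dnm1Δ as a morphology control, since its nets can concentrate aggregates and mask a retention defect. Delete DNM1 first, because fusion mutants lose mtDNA unless fission is already blocked.

1. Integrate the mitochondrial marker and confirm normal growth and localization.
2. Amplify kanMX with 40 to 50 bases of homology flanking DNM1 and transform by lithium acetate. Recover in YPD for three to four hours, then select on 200 µg/ml G418.
3. Delete FZO1 with natMX in both the parent and dnm1Δ, selecting on 100 µg/ml nourseothricin. Make dnm1Δ mgm1Δ likewise to probe residual clustering, since its matrix is thought to be discontinuous. The cassettes share ends and can swap, so confirm that the doubles resist both drugs.
4. Restreak, then check both junctions and absence of the coding sequence by PCR.
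5. Preferably add the aggregate reporter last, choosing single-copy integrants so that expression is comparable.
6. Check glycerol growth and morphology. Expect nets in dnm1Δ, fragments and no glycerol growth in fzo1Δ, and mostly tubules in the doubles. Image every ten seconds to confirm absent fission.
7. Promptly freeze two or three independent isolates in 15% glycerol at −80°C.

If you can dissect tetrads, sporulating a double heterozygote gives all four genotypes together and is a good fallback for sick strains.

Make a rho0 parent with ethidium bromide as the control for fzo1Δ, since mtDNA loss can reduce reporter import. Standard W303 is also ade2, so add extra adenine, around 100 mg/l, to suppress its autofluorescent pigment.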